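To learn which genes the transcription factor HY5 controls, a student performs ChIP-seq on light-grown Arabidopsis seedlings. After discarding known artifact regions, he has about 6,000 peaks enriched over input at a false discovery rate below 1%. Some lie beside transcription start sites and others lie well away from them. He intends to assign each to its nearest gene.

**1. What is the most important step before assigning genes?**

He should keep only peaks whose most enriched 250 bp directly overlaps a DNase-sensitive region, saving the remainder separately. A public map from similar light-grown seedlings will do. One from dark-grown seedlings is risky, because light remodels chromatin. The rule assumes a factor that binds accessible DNA, so it would not suit a pioneer factor.

**2. Why is his strict cutoff insufficient?**

Beating input is different from validating in a fresh experiment. Closed chromatin can account for one significant peak in four, sometimes far more, and those peaks seldom validate. Since most lie away from promoters, they would add false enhancers and false target genes.

**3. How can he tell whether this works in his plants?**

Support for the rule is narrow, and it sacrifices some true sites. He should randomly select a dozen kept peaks, a dozen rejected peaks, and a dozen open regions without peaks for qPCR in two independent ChIPs. He then divides each input-normalized signal by the mean of two negative control regions, counting twofold or more as bound. Only kept peaks should pass regularly. If rejected ones often do, he should reconsider the map or the rule.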